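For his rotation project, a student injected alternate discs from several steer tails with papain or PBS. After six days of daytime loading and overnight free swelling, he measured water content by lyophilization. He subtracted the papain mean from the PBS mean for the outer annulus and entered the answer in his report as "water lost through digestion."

That subtraction cannot show who gained or lost water. PBS-injected outer annulus can swell during culture, so papain tissue may seem dry while sitting near its original hydration. He should rerun the experiment, randomly reserving discs from each tail for measurement on dissection day, and compare both cultured groups with them, accounting for animal. Papain below fresh indicates dehydration, PBS above fresh indicates control swelling, and both can occur together. Not every lab sees the swelling, so he should check his own PBS discs against fresh ones before assuming either explanation.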